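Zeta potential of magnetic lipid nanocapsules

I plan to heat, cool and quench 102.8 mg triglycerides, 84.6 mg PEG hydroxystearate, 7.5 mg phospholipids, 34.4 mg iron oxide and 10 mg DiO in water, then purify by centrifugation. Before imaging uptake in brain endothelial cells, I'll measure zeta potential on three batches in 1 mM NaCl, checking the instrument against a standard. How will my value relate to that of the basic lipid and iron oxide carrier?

I find it useful to follow a DiO molecule through the preparation. It has two long alkyl tails and a permanently positive headgroup. During heating it mixes with the molten lipids, and as droplets form it should favour the interface, with its tails buried and its charge near water. Quenching leaves it there. Being nearly insoluble in water, it stays with the capsules through centrifugation and dilution.

Is there enough to matter? At about 880 g/mol, 10 mg is roughly 11 µmol, compared with roughly 10 µmol of phospholipid. That makes it a major interfacial ingredient. The PEG surfactant is neutral and the phospholipid is probably mostly zwitterionic, so the basic carrier's likely negative charge comes from minor anionic lipids, fatty acids and any exposed iron oxide coating. Even a fraction of the dye could rival that charge.

Some DiO may remain in the core paired with its counterion, and PEG will mute the potential by moving the slipping plane outward. Still, nearly all the dye would have to be hidden for it to have no effect, and 1 mM NaCl provides little screening. The instrument standard cannot reveal a formulation difference.

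I expect your value to be more positive than that of the basic carrier, quite possibly reversing its sign, although the size of the shift needs measuring. Report it as the value for DiO-labelled capsules and measure dye-free batches alongside. Because added positive charge may increase endothelial uptake, reduce DiO to roughly 0.1 to 0.5 mg and confirm matching size and zeta potential before imaging.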